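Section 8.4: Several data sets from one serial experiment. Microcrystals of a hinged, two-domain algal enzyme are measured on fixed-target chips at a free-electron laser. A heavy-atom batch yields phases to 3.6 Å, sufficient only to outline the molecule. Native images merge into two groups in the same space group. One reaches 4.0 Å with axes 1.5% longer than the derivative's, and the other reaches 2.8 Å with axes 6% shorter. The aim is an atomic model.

Such groups arise when crystals on a chip dry unevenly. Water loss can sharpen diffraction while also bending a hinged protein, and averaging two conformations through one rigid transformation blurs both. Choose the first averaging partner by cell similarity, even if its merging statistics are worse. Here, average the derivative with the 4.0 Å group, refining a near-identity operator. Then excise the improved density domain by domain and position each piece in the 2.8 Å group by molecular replacement. Cell change is only a warning sign, so inspect the maps at each stage.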